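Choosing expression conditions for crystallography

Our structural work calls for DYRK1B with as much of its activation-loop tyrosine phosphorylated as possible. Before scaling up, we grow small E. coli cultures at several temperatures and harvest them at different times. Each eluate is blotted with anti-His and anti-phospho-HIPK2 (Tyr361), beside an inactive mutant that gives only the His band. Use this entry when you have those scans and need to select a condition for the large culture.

A band that depends on kinase activity can contain signal from any autophosphorylated tyrosine. On the close relative DYRK1A, this antibody binds bacterial protein even after Tyr321 is replaced by phenylalanine. The off-site share is unknown, so the brightest DYRK1B sample may simply carry more phosphate elsewhere.

1. Before ranking conditions, express the loop tyrosine-to-phenylalanine mutant beside wild type and inactive protein. The inactive control alone cannot distinguish sites.
2. Reject, for ranking purposes, any antibody that detects the loop mutant, whatever its publication record. Subtracting that lane won't rescue it, because the mutant's activity may differ.
3. Confirm that a negative loop mutant still reacts with a general phosphotyrosine antibody. Otherwise, inactivity could explain the blank.
4. With an antibody that passes, rank by (phospho-signal minus inactive background) / His signal. Skip samples with His near background, where ratios become unstable.
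5. If none passes, compare loop phosphorylation by quantitative tandem mass spectrometry before scaling up. The original scans show only which conditions yield folded, autophosphorylating kinase.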